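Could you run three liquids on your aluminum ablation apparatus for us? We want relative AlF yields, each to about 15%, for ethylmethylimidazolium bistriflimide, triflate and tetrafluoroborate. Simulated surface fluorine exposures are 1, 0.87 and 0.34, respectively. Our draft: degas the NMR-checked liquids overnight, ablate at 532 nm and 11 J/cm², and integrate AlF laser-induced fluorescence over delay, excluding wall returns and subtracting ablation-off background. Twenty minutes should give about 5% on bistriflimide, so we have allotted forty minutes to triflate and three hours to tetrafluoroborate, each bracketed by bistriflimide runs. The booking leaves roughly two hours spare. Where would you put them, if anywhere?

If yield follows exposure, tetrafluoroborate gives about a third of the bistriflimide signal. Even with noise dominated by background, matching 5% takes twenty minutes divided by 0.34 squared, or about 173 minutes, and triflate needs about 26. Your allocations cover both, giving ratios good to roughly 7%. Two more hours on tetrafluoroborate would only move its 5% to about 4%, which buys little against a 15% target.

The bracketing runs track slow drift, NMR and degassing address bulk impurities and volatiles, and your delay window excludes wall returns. All those precision estimates, however, use simulated exposure in place of a measured response. How do these anions actually respond to ablated aluminum? The answer comes only from running them, and nothing in your draft would have warned you of it. Triflate can yield less than a tenth as much AlF as bistriflimide despite having similar CF3 groups, whereas tetrafluoroborate can be about as bright as the reference. The reason is unsettled and the evidence limited, so I would treat this as a real risk to test here.

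A signal one tenth of the reference would need roughly four hours of background-limited averaging to reach 15%, which is more than you can give it. The experimental indication is that a fluence near 40 J/cm² can bring triflate within reach.

Put the spare two hours on triflate. Begin with a ten-minute run beside the first reference, which would readily expose a tenfold shortfall. If that appears, use the remaining 150 minutes at about 40 J/cm², with 120 on triflate and fifteen on bistriflimide before and after, and report that ratio as a high-fluence value.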